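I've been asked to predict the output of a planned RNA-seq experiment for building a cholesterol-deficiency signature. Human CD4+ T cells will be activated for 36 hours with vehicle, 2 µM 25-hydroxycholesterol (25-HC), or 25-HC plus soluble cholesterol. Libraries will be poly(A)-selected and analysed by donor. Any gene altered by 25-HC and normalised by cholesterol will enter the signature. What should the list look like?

The filter assumes that the add-back corrects one consequence of the inhibitor and leaves the others standing. If an add-back counteracts the inhibitor itself, the other consequences get through as well, and the filter loses its selectivity.

So I suspect our list will be too broad. Genes responding to lost intermediates, or to other actions of 25-HC, could all be labelled as reporting cholesterol deficiency.

From feedback alone I'd have expected SREBP-2 targets to stay repressed with both sterols. But under these conditions soluble cholesterol restores them, for no known reason. I should expect the synthesis genes themselves on the list, signalling that the block may have gone.

Before we pay for libraries, I'll request a cholesterol-only arm and run LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR across all four arms, against each donor's vehicle. If they stay low with the combination, the filter is defensible. If they rebound, I'll label the list "25-HC responses counteracted by cholesterol" and make no claim that it measures deficiency.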